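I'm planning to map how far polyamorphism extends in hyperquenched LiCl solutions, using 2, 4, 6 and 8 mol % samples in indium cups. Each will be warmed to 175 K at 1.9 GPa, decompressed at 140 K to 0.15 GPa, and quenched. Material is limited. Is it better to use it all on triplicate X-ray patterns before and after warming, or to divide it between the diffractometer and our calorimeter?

Best answer: Your first design identifies a process from where it starts and stops. A jump between two phases and a gradual slide within one can have nearly identical endpoints, and replication won't separate them.

Here, even the 6 mol % halo may move from about 31° to 26° (2θ, Cu Kα), much as water's does, although that glass appears only to relax. It probably softens and sheds its compaction at about the temperature where water transforms. You would score it positive and draw the boundary too high. The crossover seems to lie between 4.3 and 5.8 mol % for your route, but the evidence is thin and other groups' results vary, so locate it yourself.

Divide the material, and add pure water and a concentrated reference. Heat at 30 K/min just beyond the first exotherm, stopping short of crystallization, hold near 128 K for 30 minutes, then cool and scan again. Polyamorphic samples should show two distinct glass transitions, the dense state's near 120 K and the expanded state's higher. Relaxing ones should repeat the reference's single large step near 140–142 K. Don't judge from the rescan alone, since some polyamorphic preparations also give a large step there.

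With the other portion, take patterns about every 2 K, looking for coexisting halos or smooth drift. Salt-broadened halos can overlap and resemble drift, so require the methods to agree, and put the boundary where the dense glass loses its lower transition.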